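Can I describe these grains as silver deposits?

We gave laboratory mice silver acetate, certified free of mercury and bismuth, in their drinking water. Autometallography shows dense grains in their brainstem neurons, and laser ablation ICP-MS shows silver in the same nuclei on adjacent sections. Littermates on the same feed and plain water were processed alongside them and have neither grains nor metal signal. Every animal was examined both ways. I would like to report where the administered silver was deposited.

Best answer: Yes, the ordinary interpretation is sound here.

Matching grains to a silver map is risky when the exposure history is unknown, as it usually is in human autopsy tissue. The stain develops reactive deposits of mercury and bismuth as well as silver, even in amounts too small to map. Meanwhile, ablation can detect silver in forms that produce no grains. The two signals can thus overlap while coming from different metals. In that setting, you would strip silver from an adjacent section with potassium cyanide and restain before naming the deposits.

Your untreated littermates remove that ambiguity. They shared the feed and processing but have no grains, and the only thing added for the other mice was a clean silver salt. There is no plausible source of a competing metal, so you can proceed without the cyanide treatment.

1. Confirm that the known positive developed in every staining run, and inspect a counterstain-only section so that you do not count pigment.
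2. Outline the same nuclei in each animal, and match left with left and right with right across adjacent sections.
3. With the slides coded, record the percentage of neurons containing at least ten grains.
4. Assess the silver-107 maps separately, taking thresholds from blanks and surrounding tissue. Ignore signal limited to cut edges, and verify weak patches with silver-109 and your processing blanks.
5. Summarize both measurements for each nucleus, treating the mouse as the unit of analysis, and show the littermates alongside.

Describe the grains as autometallographically enhanced silver deposits. Their counts reflect the reactive portion of the silver, while the maps show the element in all its forms, so the two need not be proportional. Naming the exact compound would take speciation analysis, but your question about location does not require it.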